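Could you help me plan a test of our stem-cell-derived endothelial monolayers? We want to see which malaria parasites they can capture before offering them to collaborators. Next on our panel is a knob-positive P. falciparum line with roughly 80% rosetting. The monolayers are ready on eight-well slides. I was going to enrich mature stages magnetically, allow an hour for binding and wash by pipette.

Skip the enrichment, or you may underrate your monolayers. Purified mature cells from a rosetting line clump together and fail to bind, while unpurified ones sit within rosettes that probably cover their adhesin. Rings can settle on the endothelium before either happens.

Verify at least 60% rosetting one cycle ahead. Then give each well 500 µL of synchronized, unpurified rings at 5% parasitemia and 1% hematocrit. Leave heparin out of the endothelial medium, as it can block adhesion. Culture overnight at 37°C in 5% CO₂ until smears show pigmented trophozoites.

Pipetting can detach these weakly held cells. Take off the chambers and invert the slide on supports in warm, bicarbonate-free RPMI, pH 7.2, for 30 minutes. Fix in 2% glutaraldehyde for an hour, stain with Giemsa, and count infected cells per mm² across ten or more predetermined fields.

Success varies between labs and may not extend to your material. Check by starting this line, a nonrosetting binder and a nonrosetting nonbinder from both rings and trophozoites, washing them all alike.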